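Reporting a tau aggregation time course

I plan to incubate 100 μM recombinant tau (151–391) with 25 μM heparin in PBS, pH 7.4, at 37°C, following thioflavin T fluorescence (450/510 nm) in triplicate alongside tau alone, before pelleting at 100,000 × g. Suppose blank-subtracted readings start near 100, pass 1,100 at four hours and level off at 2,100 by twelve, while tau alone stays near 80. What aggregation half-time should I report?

Let's mark the baseline at 100 and the plateau at 2,100. The rise is 2,000 units, so halfway is 1,100, which we cross at four hours. Tau alone stays near 80, so the rise depends on heparin.

Could heparin itself be lighting up the dye? Thioflavin T can associate with polyanions, but that binding would be almost immediate and is weakened by the salt in PBS. Our starting signal is only 20 units above tau alone, about 1% of the rise, so this hardly moves the midpoint.

We should also ask whether the plateau reflects running out of dye, since 100 μM tau can make a lot of fibril. Fluorescence would have to stop tracking fibril mass well before assembly finished to shift our answer much. The signal takes eight more hours to complete its second half, with no suggestion of an abrupt ceiling, and nothing else here points to saturation. The planned pelleting will show how much tau actually became insoluble.

We should report an aggregation half-time of about 4 hours, defined as the time to half-maximal thioflavin T increase under these conditions. We can interpolate that crossing for each of the three traces and give their mean and spread.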